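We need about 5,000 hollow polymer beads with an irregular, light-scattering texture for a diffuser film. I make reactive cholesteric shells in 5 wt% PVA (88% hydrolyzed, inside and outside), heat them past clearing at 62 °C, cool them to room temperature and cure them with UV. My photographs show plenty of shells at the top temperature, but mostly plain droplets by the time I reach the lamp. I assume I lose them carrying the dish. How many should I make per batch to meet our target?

Photographs like yours arise when shells survive clearing, then burst within seconds of turning cholesteric again and collapse into droplets. This is characteristic of 80–89% hydrolyzed PVA at 5 wt%, so gentler carrying, longer chains or a larger batch are unlikely to help.

Change the grade before calculating anything. Dissolve PVA of at least 98% hydrolysis at 90–95 °C, cool it, and use 5 wt% in both water phases. Either 98% (13–23 kg/mol) or 99+% (85–124 kg/mol) is suitable. These largely or entirely remove the anchoring change just below clearing, but cooling from isotropic will still give you an irregular fan texture to cure.

The evidence is qualitative and covers one family of mixtures, so measure your own yield. Count a small sample, approach clearing at about 0.3 K/min, and start filming before you cool. Then cure it and count the intact beads. Divide 5,000 by the surviving fraction to get your minimum batch size, and add an allowance for washing losses. If rupture persists, raise the hydrolysis before altering the ramp.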